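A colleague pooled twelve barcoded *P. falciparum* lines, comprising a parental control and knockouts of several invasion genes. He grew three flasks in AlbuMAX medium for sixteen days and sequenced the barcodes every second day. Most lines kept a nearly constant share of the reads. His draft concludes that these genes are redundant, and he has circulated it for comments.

Most people would first sequence more deeply or add flasks, hoping to resolve small differences. That would sharpen the AlbuMAX estimates while leaving the larger uncertainty untouched. Losing an invasion ligand can cost almost nothing with that supplement and a great deal with human serum, whether the parasites are counted by barcode or by PCR.

He should rebuild the pool in two media made from one base, containing either 0.5% AlbuMAX II or 10% compatible, non-immune serum. Each line needs two cycles on its own in each medium before pooling. He should then run replicate flasks concurrently with the same erythrocytes, sampling at pooling and every cycle for seven or eight cycles.

For each knockout, he should regress ln(knockout reads/parent reads) on cycle, omit counts too low to quantify, and report the negative slope for each medium. A cycle-by-medium interaction tests the difference.

Evidence across ligands is sparse, and some costs could be greater in AlbuMAX. Any difference deserves confirmation with an independent clone and fresh serum pool.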